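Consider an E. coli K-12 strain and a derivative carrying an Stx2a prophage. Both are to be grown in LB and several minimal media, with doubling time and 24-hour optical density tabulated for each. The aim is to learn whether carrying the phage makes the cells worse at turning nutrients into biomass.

Write final OD as peak OD multiplied by the fraction retained. Doubling time determines neither factor, and an endpoint gives only their product. Some lysogens of the O104:H4 phage or close relatives double normally in LB, then decline to about 10–30% of parental OD. Separating the factors therefore requires whole curves, so record both strains for 24 hours, in triplicate and suitably contained, in every medium.

Next, an integrated prophage is copied with the chromosome, whereas a replicating phage outnumbers it. Boil 50 μL of exponential starter and of final culture for 10 minutes, then run qPCR. Each cycle roughly doubles the product, so with D = Ct(stx2a) − Ct(gapA), the copy ratio changes approximately by 2^(starter D − final D).

If only the lysogen declines, its endpoint does not measure growth. An accompanying thousands-fold rise makes phage lysis likely, while little rise calls for microscopy and viable counts. Pursue metabolism in those media where yield is low, OD holds, and the ratio is flat or unrelated to the deficit.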